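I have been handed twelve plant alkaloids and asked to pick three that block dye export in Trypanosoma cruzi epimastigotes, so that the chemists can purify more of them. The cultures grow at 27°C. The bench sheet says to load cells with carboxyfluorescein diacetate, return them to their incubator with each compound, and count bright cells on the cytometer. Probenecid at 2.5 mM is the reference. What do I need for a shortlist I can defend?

A quick screen could discard real blockers and make even probenecid look inactive. At 27°C, untreated cells probably export too slowly to separate well from inhibited ones. At 37°C, I can expect several times more cells to shift with probenecid.

So I will rank at 37°C and keep a parallel 27°C arm to describe transport at insect temperature. The reference dose is also too low. I will titrate around 7.5 mM probenecid and include 200 µM MK-571.

Each tube gets one million cells in RPMI, 5 µM dye, and compound or vehicle for 30 minutes at its assay temperature. I will ice an aliquot, spin the rest at 1,000 × g for 10 minutes, and allow 30 minutes of efflux in prewarmed, dye-free medium with the same compound. Cells then go into cold PBS for reading.

My score is the percentage above the matched vehicle's 95th percentile, minus the vehicle's own percentage. Before naming three compounds, I will check viability at 37°C and use the iced aliquots to exclude mere increases in loading.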